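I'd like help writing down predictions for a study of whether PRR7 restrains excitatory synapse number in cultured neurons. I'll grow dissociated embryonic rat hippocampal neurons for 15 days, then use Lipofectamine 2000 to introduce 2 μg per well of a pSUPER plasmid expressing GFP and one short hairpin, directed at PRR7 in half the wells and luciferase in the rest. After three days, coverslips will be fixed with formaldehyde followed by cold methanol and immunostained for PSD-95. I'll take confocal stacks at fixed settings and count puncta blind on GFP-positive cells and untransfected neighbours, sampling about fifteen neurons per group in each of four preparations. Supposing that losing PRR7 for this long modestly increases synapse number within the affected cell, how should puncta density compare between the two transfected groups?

PSD-95 puncta are a reasonable proxy for excitatory synapses at 18 days in culture, so extra synapses on a neuron should appear as more puncta per length of its dendrite. Lipofection reaches only a small fraction of these neurons, but you are scoring GFP-positive cells individually, and GFP and the hairpin come from the same plasmid, so the untransfected majority will not dilute the effect.

The lipid and hairpin expression can themselves stress neurons and lower puncta counts. Both groups receive the same reagent, DNA dose and backbone, however, so that burden should shift them together and leave the direction of the difference intact. Comparing luciferase-hairpin cells with their neighbours will show how large it is. Individual neurons will overlap considerably between groups, so compare the means within each of your four preparations.

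**PSD-95 puncta density should be modestly higher in PRR7-hairpin neurons than in luciferase-hairpin neurons.** If the effect stays within the affected cell, untransfected neighbours should look alike in the two sets of wells.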